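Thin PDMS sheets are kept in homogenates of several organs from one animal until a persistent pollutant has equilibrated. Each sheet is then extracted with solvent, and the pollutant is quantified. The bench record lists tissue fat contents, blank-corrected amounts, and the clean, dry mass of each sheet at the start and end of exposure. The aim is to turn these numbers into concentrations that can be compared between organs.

Begin with where the extracted amount, A, comes from. Polymer of initial mass m and concentration C contributes mC. Lipid that soaked into it has mass fm and concentration KC, where K is the lipid/PDMS partition coefficient. Solvent recovers both contributions:

A = mC + fmKC

Rearranging gives:

C = A/[m(1 + Kf)]

The equilibrium concentration in lipid is KC. Use the compound's own K where possible, and otherwise about 23.

The obvious estimate, A/m, is thus too large by the factor 1 + Kf. For f = 0.003, 0.006 and 0.012, the excess works out near 7%, 14% and 28%.

This factor cancels between organs only if their gains match, yet twofold or larger differences should be expected. Nor can tissue fat content supply f, since brain tends to yield about half the gain of kidney despite being fattier. Obtain f separately for each sheet as its mass increase divided by m.

Assuming equal gains distorts a kidney/brain ratio by only about 7%, which chiefly affects close comparisons. The organ pattern is weakly established and weight only approximates lipid, so check gains against blanks and replicates.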